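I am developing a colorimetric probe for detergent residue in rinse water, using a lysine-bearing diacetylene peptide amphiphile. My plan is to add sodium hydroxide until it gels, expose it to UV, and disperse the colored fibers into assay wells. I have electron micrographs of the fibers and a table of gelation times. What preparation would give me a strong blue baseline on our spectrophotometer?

Hold off on gelling it. Base removes charge from your lysines and encourages assembly, but the best-assembled material is not necessarily the most reactive. Diacetylene coupling apparently needs a precise arrangement that micrographs and gelation times cannot reveal. With acidic amphiphiles, suppressing charge can lower the polymer signal, and a freely flowing neutral solution can work better. That knowledge is limited, and your cationic molecule may peak elsewhere.

Find its optimum by preparing roughly 5 mM samples in water with no extra salt at pH 5, 7 and 9, plus your gelation pH. Keep the fluid ones in the comparison. Using the same path length and lamp position, take spectra over exposures from 30 seconds to 60 minutes.

Integrate each spectrum between 400 and 700 nm to compare polymer formation, then calculate A640/A530 to judge how blue and ordered it is. You want both high, though neither gives percent conversion. Try closer pH values around the best sample and make your probe there. Recheck if you introduce buffer salts or replace the lamp.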